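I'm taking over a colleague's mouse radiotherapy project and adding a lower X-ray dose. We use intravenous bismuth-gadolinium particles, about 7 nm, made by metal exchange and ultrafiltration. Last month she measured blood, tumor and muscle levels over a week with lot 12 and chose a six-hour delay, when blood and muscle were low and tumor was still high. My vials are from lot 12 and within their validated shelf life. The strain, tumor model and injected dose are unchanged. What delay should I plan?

Most people would simply reuse six hours, and that is right here. Borrowed timing becomes unreliable when particles near the kidney filtration limit are processed after their kinetics were measured, since a small, easily missed size shift may prolong circulation. Your colleague measured the finished lot you will inject, at your dose and in your model, so her curves already include any processing effects.

Prepare the vials as she did, randomize the mice, and space injections so each animal is irradiated at six hours. Lowering the X-ray dose requires no new sizing or biodistribution work.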